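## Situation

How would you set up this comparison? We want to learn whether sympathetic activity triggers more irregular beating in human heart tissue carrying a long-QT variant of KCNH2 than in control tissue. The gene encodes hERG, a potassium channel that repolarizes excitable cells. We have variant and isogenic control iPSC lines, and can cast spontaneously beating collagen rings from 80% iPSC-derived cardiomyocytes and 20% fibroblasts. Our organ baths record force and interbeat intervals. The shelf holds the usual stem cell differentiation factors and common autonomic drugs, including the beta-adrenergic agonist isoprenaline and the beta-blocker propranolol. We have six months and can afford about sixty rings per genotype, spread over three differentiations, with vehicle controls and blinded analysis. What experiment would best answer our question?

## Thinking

The easy experiment is isoprenaline on both sets of rings, so let's ask what it would mean. More irregularity in variant rings would show that their muscle tolerates beta stimulation poorly. But we would get that result whether their sympathetic nerves released too much transmitter, too little or a normal amount, because we would have fixed the dose ourselves.

Could the nerves really differ? I know as background that hERG-family channels operate in neurons as well as heart muscle, and a patient carries the variant in both. Weaker repolarizing current could increase firing and noradrenaline release. That is only a possibility, but rings of cardiomyocytes and fibroblasts cannot reveal it, and a negative isoprenaline result could falsely reassure us.

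So can we supply nerves? We have both iPSC lines, differentiation factors and six months, which is tight but plausible for making sympathetic neurons. Pairing each tissue only with its own neurons would leave sensitive muscle and overactive nerves looking identical. Crossing the genotypes separates them. Genetic background worries me little, since the lines are isogenic, and batch effects can be handled by including every combination in each differentiation.

That gives twenty rings per muscle genotype per batch, say eight with control neurons, eight with equal numbers of variant neurons, and four without neurons. Nicotine can stimulate the neurons in the bath, although it might also affect muscle directly. I would therefore require a rate increase that is absent in neuron-free rings and blocked by propranolol, establishing this in the first batch.

Each ring can provide baseline, vehicle and nicotine recordings, followed after washout by isoprenaline to measure the muscle's own response, with propranolol challenges last. Simple acceleration changes interval variability, so the blinded endpoint should be premature beats and pauses per hundred beats, compared within batches.

I would run this crossed neuron and muscle coculture, with fully variant versus fully control rings as the primary comparison. I am fairly confident it best answers your question, though whether the neurons add to the defect is open.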